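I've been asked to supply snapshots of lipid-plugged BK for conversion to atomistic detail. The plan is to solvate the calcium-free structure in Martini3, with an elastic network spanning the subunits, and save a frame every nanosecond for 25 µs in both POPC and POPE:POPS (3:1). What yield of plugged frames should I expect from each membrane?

The event I'm collecting normally comes with a change of shape, and I'm using a model built to preserve shape. When a preparatory step is hindered, whatever follows it can stay rare however many frames I save.

For atomistic BK, that step may be the narrowing of the pore that accompanies plugging, with hydrophobic side chains turning inward and water leaving. The Martini3 pore can stay full of water for tens of microseconds, perhaps because the springs oppose those movements. I should expect two or three lipid beads, mostly headgroups. That is about ten heavy atoms, where a plug of tails takes twenty or more. My yield would be poor, and POPE:POPS would probably look like the worse source.

Both results could reflect hydration, because excluding water raises entry sharply and can remove the difference between these membranes. I'll therefore pair each wet run with a dry one. I'll strip out the cavity water and centre a sphere that repels only water on a ring of pore-lining backbone beads, starting at 1.1 nm radius. Both runs get backbone restraints of about 1 kJ/mol/nm². I'll select frames by tail count, give wet and dry yields separately, and label the dry snapshots as forced, since they won't contain the protein's own rearrangements.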